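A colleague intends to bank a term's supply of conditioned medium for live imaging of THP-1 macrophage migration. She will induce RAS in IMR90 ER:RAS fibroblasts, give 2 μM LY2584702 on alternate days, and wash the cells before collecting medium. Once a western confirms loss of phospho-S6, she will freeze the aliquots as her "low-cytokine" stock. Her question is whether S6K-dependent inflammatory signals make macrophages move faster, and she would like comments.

The weak point is the label on those tubes. Loss of phospho-S6 will confirm that the inhibitor acted, but in these fibroblasts it comes with only a slight dip in IL1A and IL1B mRNA. Depleting S6K or inhibiting mTOR has a larger effect. She risks spending the term comparing two very similar media.

I recommend one rehearsal at small scale. It should include her vehicle and drug conditions, scrambled siRNA, joint S6K1/2 knockdown, and the mTOR inhibitor Torin1 at 25 nM, all following the same timetable and washes. She should read both transcripts and phospho-S6 from a single day's harvest. Because the macrophages will encounter protein, assaying cytokines in the medium is worthwhile too.

Any remaining phospho-S6 during drug treatment means dosing needs attention. A lack of cytokine suppression by knockdown or Torin1 means those controls need attention. With both in order, she can retain the inhibitor if it produces a clear contrast. If, as expected, only the knockdown does so through S6K, she should bank medium from knockdown cultures.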